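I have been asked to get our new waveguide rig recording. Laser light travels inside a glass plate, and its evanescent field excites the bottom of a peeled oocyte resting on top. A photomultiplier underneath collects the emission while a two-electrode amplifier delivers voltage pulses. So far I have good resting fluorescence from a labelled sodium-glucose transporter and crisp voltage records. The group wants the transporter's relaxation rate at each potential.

All my light comes from membrane lying against glass, and its charging current must travel sideways through the saline trapped there. Using a waveguide changes none of that. The delay is roughly resistivity times specific capacitance times contact radius squared, divided by six times the gap. For a 200 µm radius, I get about 10 ms at 5 nm and 1 ms at 50 nm.

Albumin is tempting, but making the plate less sticky would gain me only a few nanometres. I need a water-filled polymer layer that carries ions and props the membrane up within the illuminated 100 nm or so. Large polyethylenimine provides one, although my instinct is to avoid polycations.

I will cover the cleaned plate for half an hour with the 750,000 molecular weight polymer at about 8.6 mg/mL in saline, wash thoroughly and mount the cell without letting the surface dry. The layer's thickness is unknown, so I will time di-8-ANEPPS responses on coated and uncoated plates, and accept only transporter relaxations several times slower than the charging.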